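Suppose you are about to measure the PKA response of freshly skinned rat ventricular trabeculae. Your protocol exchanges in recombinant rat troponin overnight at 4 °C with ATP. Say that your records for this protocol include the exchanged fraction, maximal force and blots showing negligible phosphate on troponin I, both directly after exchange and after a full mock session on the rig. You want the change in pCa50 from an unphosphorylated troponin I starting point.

Use the exchanged trabeculae as they are. An exchange of this kind ordinarily leaves about half the original troponin I phosphate, and a baseline is misleading when that phosphate is present during recording. Your blots show that it is negligible after exchange and remains so through handling. The first curve is therefore the baseline you want, and the standard paired protocol applies.

1. Wash the trabecula in relaxing solution and mount it between the force transducer and the motor. Washing clears unbound troponin left from the overnight incubation.
2. Set sarcomere length to about 2.1 μm. Calcium sensitivity depends on length, so both curves need the same setting.
3. Bring the baths to your usual recording temperature and hold them there, since temperature affects both force and calcium sensitivity.
4. Record steady force across your pCa series, from relaxation to full activation. Subtract passive force at each point so that the curve describes active force alone.
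5. Relax the trabecula and carry out your standard PKA incubation in relaxing solution. This supplies the ATP that the kinase needs while keeping the muscle from contracting.
6. Wash out the kinase, restore the same sarcomere length and repeat the pCa series. Use the same batch of solutions, because small differences in free calcium would look like a shift in sensitivity.
7. Normalize each curve to its own maximum and fit relative force = 1/(1 + 10^[n × (pCa − pCa50)]), where n is the Hill coefficient. Normalizing separates changes in sensitivity from changes in maximal force.
8. Subtract the first pCa50 from the second for each trabecula, so that differences between preparations cancel. Report the mean paired change and its confidence interval as the PKA response from an unphosphorylated troponin I baseline.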